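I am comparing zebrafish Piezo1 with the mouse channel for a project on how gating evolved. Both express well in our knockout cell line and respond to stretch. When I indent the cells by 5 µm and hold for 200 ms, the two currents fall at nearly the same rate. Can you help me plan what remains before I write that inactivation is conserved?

Base that claim on cell-attached pressure clamp. During your hold the cell relaxes, which probably closes channels whether or not they inactivate, and very different channels can look alike. Give each orthologue 500 ms steps of near-saturating suction and compare peak divided by remaining current. Then compare how much a 500 ms prepulse at −20 mmHg shrinks an immediate −60 mmHg response. Claim conservation only if both agree. Findings on this masking are mixed and may not extend to fish, so see whether your rig's poking understates a known inactivation defect.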